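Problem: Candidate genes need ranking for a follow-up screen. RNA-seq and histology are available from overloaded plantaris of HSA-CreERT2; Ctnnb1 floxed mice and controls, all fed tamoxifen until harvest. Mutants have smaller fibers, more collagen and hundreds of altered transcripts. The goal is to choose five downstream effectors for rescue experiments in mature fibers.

Ranking by fold change is customary, but it assumes that only existing fibers lost Ctnnb1. Tamoxifen during overload also appears to cause deletion in differentiating satellite cell progeny, probably before fusion, so top hits could reflect defective progenitors.

Before choosing, run a cohort whose dosing ends two weeks before surgery. Track fusion-restored Ctnnb1 by in situ hybridization instead of suppressing it. Prioritize changes that persist, leaving vanished hits unresolved if re-expression is considerable. Evidence is sparse and inconsistent across labs, so test sorted differentiating cells for deletion under both schedules at days 3–7.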